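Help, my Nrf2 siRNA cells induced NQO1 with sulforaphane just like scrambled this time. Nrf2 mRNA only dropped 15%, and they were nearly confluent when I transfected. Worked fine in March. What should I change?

Your best bet is to transfect at a lower density, around 30 to 50% confluence. Nearly confluent cells often transfect poorly, and with 85% of the Nrf2 mRNA left, you'd expect normal NQO1 induction.

These are the causes I'd consider, likeliest first:

1. The cells were too dense. Seed from an actively growing flask the day before, or reverse transfect as you plate. Use your March conditions, or start with 10 to 25 nM siRNA and about 5 µL of RNAiMAX per well of a six-well plate, with complexes made in serum-free medium.
2. The siRNA has degraded. Repeated thawing or storage as a dilute working stock can weaken it, so use an untouched aliquot or a new tube.
3. The transfection reagent has deteriorated. Borrow one that is currently working for someone, especially if yours has been frozen or left out.
4. The cells have changed since March. If they've been in culture ever since, thaw an early passage and test for mycoplasma.

One small plate should separate these. At the lower density, compare scrambled, your current Nrf2 siRNA, a fresh aliquot and a validated positive control such as GAPDH siRNA, then run qPCR at 48 hours, normalising to a different gene. If your current tube works, density was the likely problem. If only the fresh aliquot and positive control work, replace the old stock. If everything fails, change the reagent and cells, and fall back on electroporation if delivery stays poor.

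For the real experiment, aim for at least 70% knockdown and add sulforaphane about 48 hours after transfection, at your March dose. Harvest 6 to 16 hours later for NQO1 mRNA, or at 24 hours for protein. Include a spare pair of wells to check knockdown before you commit the rest. If you confirm by western, use samples treated with sulforaphane for 2 to 4 hours, because basal Nrf2 is often too faint to judge.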